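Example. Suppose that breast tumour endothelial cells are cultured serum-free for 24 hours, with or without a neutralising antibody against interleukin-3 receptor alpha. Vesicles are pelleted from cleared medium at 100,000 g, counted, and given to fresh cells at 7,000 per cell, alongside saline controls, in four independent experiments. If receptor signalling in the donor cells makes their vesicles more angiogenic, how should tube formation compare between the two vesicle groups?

Let's follow the vesicles from the donors. If receptor signalling makes them more angiogenic, blocking it should yield less active vesicles. Since we give equal numbers per cell, we are comparing activity per particle, and a change in how many are released largely drops out.

We should ask whether antibody travels with them and blocks the recipients directly. Free IgG barely pellets at 100,000 g, though some could ride on vesicle receptors or remain in residual liquid. Suppose, roughly, that we treat 50,000 cells in half a millilitre and each vesicle carries one to ten antibodies. That gives about 1–10 picomolar, whereas neutralisation usually takes nanomolar levels. The bound antibody would also have to reach recipient receptors while attached to a vesicle. Carryover is therefore unlikely to explain a substantial difference, and washing the pellet would reduce the free remainder further.

We expect less tube formation, with shorter total length and fewer junctions, from the vesicles of antibody-treated donors. Vesicles from untreated donors should raise tube formation above saline, while the blocked group should fall back towards saline, or possibly below it if the vesicles acquire inhibitory cargo.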